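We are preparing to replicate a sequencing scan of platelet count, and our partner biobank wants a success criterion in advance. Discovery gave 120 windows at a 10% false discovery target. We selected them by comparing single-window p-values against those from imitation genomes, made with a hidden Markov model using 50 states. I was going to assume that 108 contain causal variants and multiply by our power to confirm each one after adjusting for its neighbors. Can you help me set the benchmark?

Settle the 108 before calculating power. Those imitation genomes are hidden Markov knockoffs, and pairing them with marginal tests can push false discoveries past 10% among both common and rare variants, despite the 50 states. Your benchmark could therefore be too high.

Redo discovery with sequential regression knockoffs, which control this error better. Model each dosage in turn from nearby correlated variants and their existing knockoffs, excluding its own tightly linked cluster, and add permuted residuals to the fit. Generate five sets jointly. Using ancestry-adjusted −log10(p), measure each window's winning score against the median of its losing scores. Accept real winners down to the smallest lead satisfying (1 + K)/(5 × max(1, R)) ≤ 0.10, where R and K count real and knockoff winners with at least that lead.

Validate this generator and score as a pair by simulating hundreds of realistic traits on your discovery genotypes. Average the fraction of selections containing no causal variant, with empty selections contributing zero. Calling that average f, set a rough benchmark of windows selected × (1 − f) × average replication power.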